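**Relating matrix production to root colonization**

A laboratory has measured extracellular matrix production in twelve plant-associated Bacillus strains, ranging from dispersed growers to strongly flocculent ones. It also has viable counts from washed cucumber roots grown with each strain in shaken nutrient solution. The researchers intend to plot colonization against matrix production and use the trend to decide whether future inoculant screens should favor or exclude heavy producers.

The trend is meaningful only if recovery from roots is comparable across strains. Flocculent strains can form massive biofilms that largely detach in the wash. Losses may then increase along the very axis being studied, flattening or reversing the relationship and leading the laboratory to exclude good colonizers. More thorough washing deepens this distortion.

Before fitting anything, repeat the colonization with two batches of at least six seedlings per strain. Limit rinsing to two slow immersions, and document additional roots before and after them. Count the first batch directly. Use each plant of the second as the only inoculum for a sterile neighbor in fresh solution, and count that neighbor's root bacteria after 48 hours of mild agitation and the same rinse.

Plot mean log CFU/mm against matrix production separately for the two assays. If heavy producers look mediocre directly, shed conspicuously and colonize neighbors well, their direct counts are lower limits, and the second plot should carry more weight in the screening decision. No established factor corrects the original counts. Neither assay is known to predict soil persistence or plant benefit, so confirm the choice in pots.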